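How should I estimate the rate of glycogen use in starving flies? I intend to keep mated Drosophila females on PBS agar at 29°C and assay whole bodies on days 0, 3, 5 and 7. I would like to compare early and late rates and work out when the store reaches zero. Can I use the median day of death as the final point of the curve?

No, because that assigns a glycogen value you have not measured, at a time that can depend on your medium. In one laboratory genotype, if not more, females at 29°C die sooner on PBS than on mineral agar, where they can reach about ten days. With PBS, you risk having no survivors for your late rate.

Make 2% agar with the ions, trace metals and acetic acid buffer of the holidic (chemically defined) diet, starting from its published mineral amounts. Leave out the sugars, amino acids, lipids, lipid-related metabolites, nucleic acids and vitamins. House 15 females per vial, transfer them every other day and record deaths twice daily.

For each interval, divide the drop in glycogen per fly by the days elapsed, remembering that late values describe survivors. Separately, collect dying flies and assay both glycogen and triglyceride. You need those measurements on either medium, since an earlier death shows neither that fuel was gone nor that some remained.

Run the whole series on mineral agar and fit only measured values.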